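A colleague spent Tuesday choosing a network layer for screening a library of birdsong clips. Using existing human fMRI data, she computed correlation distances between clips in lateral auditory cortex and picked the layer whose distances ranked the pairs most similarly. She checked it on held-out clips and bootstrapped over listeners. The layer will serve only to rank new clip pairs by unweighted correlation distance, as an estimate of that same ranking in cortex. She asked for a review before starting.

Her procedure fits the job. Had she wanted to identify this region with a stage of the network, I would have asked for regression as well, since reweighting units can change the winner however steady the bootstrap looks. But her tool will rank pairs by unweighted distances, and she selected the layer on precisely that ability. The application fixes the metric, leaving no broader claim for a second one to challenge. Held-out clips and resampled listeners address the uncertainty that matters here, so she can begin screening with the layer she chose.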